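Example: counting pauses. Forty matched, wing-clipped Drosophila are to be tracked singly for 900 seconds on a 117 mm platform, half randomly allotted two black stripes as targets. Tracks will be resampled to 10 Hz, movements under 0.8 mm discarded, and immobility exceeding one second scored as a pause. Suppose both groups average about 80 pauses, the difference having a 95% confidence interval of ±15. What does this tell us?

If I imagine this comparison proving misleading despite good matching and randomisation, I would look at the step that turns tracks into pauses, since both groups pass through it unchecked.

The one-second rule is arbitrary, and changing it would certainly change the count of 80 by splitting or merging bouts. But it applies to both groups. To conceal a real effect, stripes would have to alter mainly subsecond stops, or shift stop durations across the cutoff just enough to offset a change in their frequency. The first lies outside what is being called a pause, and the second needs a coincidence that nothing here suggests.

The distance filter deserves similar thought. If applied to each step at 10 Hz, 0.8 mm corresponds to 8 mm per second, so slow walking can count as immobility. Flies typically walk at roughly 10–20 mm per second, and stripes could alter that speed. Still, a false pause needs more than ten consecutive slow steps. To hide a substantial effect, the groups would have to differ by something like 15 or more false pauses per fly, in the opposite direction to the true change. That seems unlikely, and rescoring with a lower distance threshold would check it cheaply.

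I also ask whether the count could be read too broadly. Eighty pauses lasting two seconds occupy 160 seconds, while eighty lasting six occupy 480, so equal counts need not mean equal activity.

I would conclude that the stripes produced no detectable change in how often flies pause, as defined here. Both groups stop about five times a minute, and the interval makes a difference beyond about 15 pauses per session, roughly 19%, unlikely. Smaller effects remain possible. Pause duration, total walking time, speed and orientation towards the stripes are separate questions that the same tracks can answer.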